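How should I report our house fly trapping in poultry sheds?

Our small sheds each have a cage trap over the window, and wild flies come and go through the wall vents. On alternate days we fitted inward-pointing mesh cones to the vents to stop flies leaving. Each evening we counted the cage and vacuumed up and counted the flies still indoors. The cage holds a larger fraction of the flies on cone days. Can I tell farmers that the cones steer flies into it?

You can only judge that from the numbers of flies. A cone that makes leaving harder may also make arriving harder. If the indoor count drops proportionally more than the cage count, your fraction can climb some 20 points even while the cage collects fewer flies.

List the cage count, the indoor count and their sum per shed-day under each arrangement. For all three, estimate the ratio with cones to without, with a confidence interval, adjusting for shed and date. Look at the cage ratio first, since farmers want more flies caught. Dividing the pooled cage ratio by the pooled indoor ratio gives your fraction's odds ratio and reveals where the change came from.

Steering is plausible if the cage count went up and the sum held or grew. If only the indoor count moved, tell farmers that fewer flies were found inside, perhaps because fewer got in, and that better trapping is unproven.

This caution comes from mosquito huts, where findings differ between labs. Test it in your sheds by filming arrivals through both kinds of vent.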